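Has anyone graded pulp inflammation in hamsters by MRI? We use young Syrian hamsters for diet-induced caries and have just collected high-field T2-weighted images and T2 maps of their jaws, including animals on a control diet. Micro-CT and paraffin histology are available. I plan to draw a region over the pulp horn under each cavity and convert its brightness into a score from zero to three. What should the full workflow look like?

Hold off on that score. In young rats, sound horns are nearly always bright and look similar under moderate caries. Advancing inflammation broadens the bright area without detectably raising its peak, while the most severe inflammation turns dark. If hamsters behave likewise, you would score healthy teeth high and the worst teeth low. The rat evidence is limited and may not transfer, so build in these checks.

1. Use micro-CT to sort teeth into sound, middle-third dentin, inner-third dentin and exposed groups, without looking at the MRI. Analyze teeth with open apices separately. In rats that means separating scans before six weeks, but check the timing in hamsters.

2. Establish how far horn brightness extends in sound teeth of the same age. This matters most, because every later judgment depends on it.

3. Follow the signal through neighboring slices. Call brightness within the normal horn indistinguishable from normal. Provisionally treat wider coronal brightness as spreading inflammation, and a dark zone at an exposure as severe inflammation.

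4. Compute maximum pulp intensity beneath the lesion divided by maximum deep masseter intensity in that slice. A mean would be dragged down by stray dentin. Keep the region small enough that nearby bright pulp cannot mask darkening, and verify muscle stability with your T2 maps. Avoid using another part of the pulp as the reference, since it differs naturally and may become inflamed.

5. If you need a number for spread, try the fraction of coronal pulp above a muscle-normalized threshold. Derive both the threshold and the normal range from controls, and treat the measure as exploratory.

6. Confirm that sound teeth withheld from that calibration come out negative. Then compare with matched sections, using leukocyte and macrophage markers validated in hamsters. Look for cells to be absent from sound horns, follow the widened brightness and accumulate in dark zones.

Rely on the sections for your mildest grade.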